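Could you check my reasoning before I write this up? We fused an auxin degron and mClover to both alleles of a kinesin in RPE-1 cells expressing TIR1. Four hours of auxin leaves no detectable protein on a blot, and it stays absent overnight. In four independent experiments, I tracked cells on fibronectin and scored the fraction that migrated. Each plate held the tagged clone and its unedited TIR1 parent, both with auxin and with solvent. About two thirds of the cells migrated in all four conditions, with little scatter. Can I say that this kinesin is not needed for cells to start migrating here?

Yes, you can, for these conditions and within the precision of your measurements.

A flat result from a fluorescent degron line misleads when the fusion has already weakened the protein. The solvent control then behaves like a knockdown, and removing the protein changes little. The sign of this is a tagged line that performs worse than its parent before any auxin is added. Your parent was on the same plates, in the same assay, and migrated just as often as the tagged clone. No hidden loss of migration is masking an effect, so keep the line and do the ordinary analysis.

1. Calculate the migrating fraction for each condition in each experiment, using one movement threshold throughout. Your sample size is four experiments, however many cells you tracked.

2. Call the solvent-treated parent P, the solvent-treated clone V and the auxin-treated clone I. Calculate the depletion effect, 1 − I/V, within each experiment.

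3. Report the mean of those four values with a 95% confidence interval, which is the mean plus or minus 3.18 standard errors. The upper limit tells readers how large a reduction could have escaped you.

4. Report the tagging cost, 1 − V/P, in the same way, and show that auxin left the parent unchanged. From your description, both effects will be close to zero.

5. Put the blot beside the migration plot, so that readers can see that depletion lasted through the recording.

6. State that depleting the kinesin to below detection did not measurably change the fraction of cells migrating on fibronectin.

Rebuilding with a short epitope would add nothing to this conclusion. If you later turn to another readout, such as invasion through a gel, include the parent again, because a fusion that suffices for one task may fall short in another.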